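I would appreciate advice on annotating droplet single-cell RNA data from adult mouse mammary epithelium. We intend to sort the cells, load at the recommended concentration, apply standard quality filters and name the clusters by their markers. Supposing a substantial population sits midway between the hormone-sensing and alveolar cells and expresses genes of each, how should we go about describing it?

The customary approach is to remove the share of doublets predicted from loading, roughly 10% or less, and trust any large cluster left over. But that prediction includes only chance co-encapsulation. In this epithelium, even when sorted, some mixed clusters have doublet signatures and imply an overall rate several times higher, probably because adjacent cells remain joined.

Regard your population as suspect, and examine it within each unintegrated sample. Check for raised transcript and gene totals, search for exclusive markers, and score the cell cycle. Normal totals or genes of its own, Mki67 for instance, mean you keep it.

Otherwise, see whether DoubletFinder preferentially flags it. An expectation of 20%, pN = 0.25 and per-sample pK will serve. Then correlate its mean profile with an equal blend of the two parents' mean normalized profiles, and with each parent singly. A working cutoff for the blend is 0.99.

When high counts, no exclusive markers, concentrated flags and a matching blend occur together, remove the population as putative doublets and repeat on the merged samples at 10%.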